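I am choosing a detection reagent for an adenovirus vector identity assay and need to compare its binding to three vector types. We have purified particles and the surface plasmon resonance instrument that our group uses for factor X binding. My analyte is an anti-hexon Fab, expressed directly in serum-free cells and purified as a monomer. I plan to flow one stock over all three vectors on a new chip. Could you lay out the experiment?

Your shared stock is suitable for a standard kinetic comparison. The reagent problem in adenovirus work of this kind arises with factor X purified from plasma, which can bring along active factor Xa and disturb some types selectively. That material needs GGACK inhibition and dialysis. A directly expressed Fab from serum-free cells has no such source of Xa, and your new chip has never met it, so proceed without an inhibitor.

1. Exchange the Fab and vectors separately into 10 mM HEPES and 150 mM NaCl, pH 7.4. Matching the Fab to the running buffer reduces bulk refractive index jumps.
2. Determine the Fab concentration at 280 nm using its own extinction coefficient. An error here carries directly into the association rate and affinity.
3. Add 0.05% polysorbate 20 and 0.1% BSA to the buffer used for binding runs and Fab dilutions.
4. Immobilize each vector at the lowest level giving a clear signal, and leave a reference surface without particles. Keep BSA out during coupling.
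5. Make a few scouting injections to estimate the affinities. Then prepare at least four concentrations spanning each KD, along with a duplicate and buffer blanks.
6. Run at 50 µL/min and follow dissociation long enough to see a definite decline.
7. Let the Fab wash off fully between injections, or use single-cycle kinetics if it leaves slowly. The EDTA wash your colleagues use releases calcium-dependent FX binding and is unlikely to release a Fab.
8. Correct for the reference and blanks, apply a global 1:1 fit, and divide koff by kon to obtain KD.

Inspect the residuals and duplicate agreement before quoting constants. When both are satisfactory, you can read differences among the vectors as differences in Fab recognition and judge whether it is selective enough for your identity assay.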